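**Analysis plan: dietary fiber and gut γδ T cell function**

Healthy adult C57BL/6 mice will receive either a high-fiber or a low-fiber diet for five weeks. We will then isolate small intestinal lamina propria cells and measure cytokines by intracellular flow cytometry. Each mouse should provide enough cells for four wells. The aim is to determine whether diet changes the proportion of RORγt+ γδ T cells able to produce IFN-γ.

The customary first choice would be PMA/ionomycin, perhaps preceded by IL-12. Unprimed cells would read near zero, concealing any diet effect. IL-12 would recover only some producers, with the deficit falling mostly among those that also make IL-17A. Our primary condition will therefore use IL-23.

**Treatment.** Cells will spend 3 hours at 37°C in complete medium containing 40 ng/mL mouse IL-23 and no transport inhibitor. We will then add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL), and stain 3.5 hours later.

**Controls.** The remaining wells will receive monensin only, unprimed PMA/ionomycin with monensin, or the full schedule with IL-12 (20 ng/mL) replacing IL-23. The last will check IL-23's advantage, which rests on little evidence.

**Endpoint.** We will compute 100 × (IFN-γ+IL-17A+ plus IFN-γ+IL-17A− cells) / live RORγt+ γδ T cells, minus the monensin-only percentage. The total and both subsets will be compared between diets and labeled as IL-23-primed capacity.

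**Negative samples.** Absent IFN-γ will prompt checks of IL-23 activity and Tbet expression, because IL-17A staining alone cannot confirm successful priming.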